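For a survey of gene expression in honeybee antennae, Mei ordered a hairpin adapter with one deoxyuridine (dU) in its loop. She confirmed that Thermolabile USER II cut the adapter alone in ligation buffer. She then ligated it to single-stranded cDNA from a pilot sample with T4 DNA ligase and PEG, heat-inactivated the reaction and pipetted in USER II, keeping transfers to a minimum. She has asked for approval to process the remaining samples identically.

Put a column cleanup between heat inactivation and digestion. Mei's control used free adapter, which is cut readily in ligation buffer, whereas only about a tenth of ligated product is likely to open in the completed, heated reaction. Skipping the column saves roughly 10% of the material but leaves most of it difficult to amplify. More enzyme or time is not an established remedy.

She should dilute each cooled 20 µL ligation to 50 µL with water, purify with RNA Clean & Concentrator and elute in 16 µL water. She should then incubate with 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) for 15 minutes at 37°C, purify again and reset her PCR cycle number. I would also reorder the adapter with dU in the paired stem, where cleavage is more complete.

These expectations come from model substrates, so she should take a defined-length cDNA mimic through everything, including heating. With equal amounts on a denaturing gel, the intact ligated band gives the answer: cleaved fraction = 1 − (treated intensity / untreated intensity).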